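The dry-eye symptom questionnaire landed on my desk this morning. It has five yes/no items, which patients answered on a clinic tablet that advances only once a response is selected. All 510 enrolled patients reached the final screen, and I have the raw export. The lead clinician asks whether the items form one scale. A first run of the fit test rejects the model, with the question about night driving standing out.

Could data preparation have caused this rejection? That happens when blanks are replaced with the likeliest response for each person and item, creating overly regular patterns that refitting cannot undo. Here the tablet required every answer and everyone finished, so nothing was filled in. I'll treat the result as ordinary evidence against the Rasch model. Next I'll compare observed and expected counts for night driving within each score group, review its wording with the clinician, and check whether the other four items fit without it.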